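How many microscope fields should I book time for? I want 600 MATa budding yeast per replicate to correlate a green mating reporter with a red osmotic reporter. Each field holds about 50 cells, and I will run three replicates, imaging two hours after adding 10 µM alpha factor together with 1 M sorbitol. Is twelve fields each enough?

That arithmetic assumes that every cell outlasts a heavy exposure. Damage accumulates while you wait, so the readout may come after the cells have failed. Mouse cerebellar interneurons given a calcium indicator by viral injection can die, for unknown reasons, before the customary three-week wait ends.

Your two-hour wait would leave only about 400 living cells, because sorbitol with this much pheromone kills roughly a third. The other 200 can show spurious red without green, dragging your correlation downward. More fields alone won't remove that bias.

Change to 0.75 M KCl, where about 6% die. Pilot the full mixture with 0.01% methylene blue, counting several hundred cells at two hours. If survival is near 94%, book fourteen fields per replicate, and exclude dead cells without using either reporter to identify them.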